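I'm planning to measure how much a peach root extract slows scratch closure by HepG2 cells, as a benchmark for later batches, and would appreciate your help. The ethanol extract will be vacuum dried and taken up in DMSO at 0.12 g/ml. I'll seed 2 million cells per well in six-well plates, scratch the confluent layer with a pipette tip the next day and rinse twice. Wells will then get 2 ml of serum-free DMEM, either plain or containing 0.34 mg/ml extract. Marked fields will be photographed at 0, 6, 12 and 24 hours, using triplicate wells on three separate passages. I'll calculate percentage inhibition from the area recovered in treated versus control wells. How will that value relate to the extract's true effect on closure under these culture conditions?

The extract first passes through vacuum drying, which removes ethanol and some volatiles, leaving the material being benchmarked. Diluting the 120 mg/ml stock to 0.34 mg/ml then carries about 5.7 µl of DMSO into each well, or 0.28%. The plain controls lack this, so any solvent effect is credited to the extract. However, HepG2 cells generally tolerate that level for 24 hours, and appreciable slowing is more likely at around 1% or above. The mismatch should matter only if the extract's effect is very small.

In serum-free medium, some hydrophobic constituents may precipitate or stick to plastic. That lowers the dissolved dose, but is part of how this preparation behaves under these conditions. What reaches the cells may reduce movement, division or survival. Each genuinely slows closure, so separating them matters only for a claim specifically about migration.

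The calculated inhibition should therefore approximate the extract's true effect on closure, with at most a small solvent contribution, and is a reasonable batch benchmark. Adding 0.28% DMSO to the controls would cheaply remove that remainder. The 24-hour value will be the most dependable, because HepG2 cells close scratches slowly without serum.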